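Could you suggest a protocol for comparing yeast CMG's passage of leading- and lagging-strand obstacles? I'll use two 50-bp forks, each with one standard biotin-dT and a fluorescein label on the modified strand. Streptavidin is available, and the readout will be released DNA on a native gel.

Start from the fact that your signal has a prerequisite unrelated to your question. Whenever that is so, real activity can go unrecorded. In plant roots, a lipid can rise sharply while its sensor fails to reach the membrane, for reasons still unknown.

Here CMG must load before it can pass anything. A lagging-strand protein attached in advance can halve unwinding, probably by hampering loading, so both strands could appear to obstruct travel.

For each fork, incubate 5 nM bare DNA with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C. Add excess traptavidin, then 2.5 mM ATP with free biotin for ten minutes at 30°C. Avoid streptavidin, which holds on single strands but detaches from this linkage in duplex. Beforehand, challenge both blocked duplexes with biotin alone to confirm that traptavidin stays.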